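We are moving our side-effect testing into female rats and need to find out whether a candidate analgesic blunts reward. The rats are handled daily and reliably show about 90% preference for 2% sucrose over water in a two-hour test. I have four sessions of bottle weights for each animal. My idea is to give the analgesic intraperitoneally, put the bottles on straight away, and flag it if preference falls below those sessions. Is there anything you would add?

I would first find out what vehicle alone does. In handled male mice, an unfamiliar injection can increase water drinking enough to lower preference although sucrose drinking hardly changes. If your rats do likewise, you could flag an innocent compound. The evidence is narrow and does not establish this for rats, females or dilute sucrose, so you need your own check.

Work out the usual range for each fluid from your four sessions, correcting for empty-cage drip. Next, inject vehicle immediately before testing and look at the water. If it rises, repeat the injection and session daily through to the analgesic test, budgeting around two weeks. Avoid skipping days, because in mice the response can outlast alternate-day practice.

The rats are ready when water after injection has come back down. As a provisional rule, require three successive sessions with both water and preference in the uninjected range. Constant total consumption is no substitute.

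Compare the analgesic with those last vehicle sessions and a same-day vehicle group. Inspect each volume, and do not conclude that reward is blunted if only water has changed.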